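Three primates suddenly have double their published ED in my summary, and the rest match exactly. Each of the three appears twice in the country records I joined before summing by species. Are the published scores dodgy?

No, the published scores are almost certainly fine. Your join gave each of those three primates two rows, each carrying the full ED score, and summing by species added them together.

ED is a single value per species, so take it straight from the original table. If you need the country information, collapse it to one row per species before joining. For country totals, keep one row per species and country, remembering that adding those totals together will count shared species more than once.

Check whether the repeats are two different countries or accidental duplicates, and rerun any rankings or totals built on the summary. Avoid removing duplicates by ED value alone, since sister species often have identical scores.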